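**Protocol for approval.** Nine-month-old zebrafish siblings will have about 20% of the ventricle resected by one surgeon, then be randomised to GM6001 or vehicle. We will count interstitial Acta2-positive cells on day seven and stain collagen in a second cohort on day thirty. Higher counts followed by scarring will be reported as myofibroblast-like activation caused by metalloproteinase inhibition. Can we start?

**Comments.** Unequal wounds are the obvious worry, but randomising after surgery prevents them from systematically favouring either group.

The weaker point is that cell identity rests on a single stain imported from another species. Lineages that a marker separates in one animal may share it in the next. CD4 distinguishes mouse helper T cells from B cells, yet stains many rat splenic B cells and inflates T-cell counts.

Here fibroblasts would be credited with essentially the whole Acta2 increase, and the scar would make the error convincing. In this model, those extra cells lack a col1a2 fibroblast reporter, and fibroblasts activate without detectably inducing acta2. Revise before starting.

1. Use a col1a2 reporter, with fli1a to identify endocardium, and add uninjured and day-three hearts.
2. Score roughly 650 cells per heart, excluding vessel-associated Acta2.
3. Divide double-positive cells by all Acta2-positive cells. Expect nearly zero, and confirm with a second fibroblast marker.
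4. Assess activation by fibroblast numbers and their postnb and fn1a/b expression.
5. Delete "myofibroblast-like" from the planned report.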